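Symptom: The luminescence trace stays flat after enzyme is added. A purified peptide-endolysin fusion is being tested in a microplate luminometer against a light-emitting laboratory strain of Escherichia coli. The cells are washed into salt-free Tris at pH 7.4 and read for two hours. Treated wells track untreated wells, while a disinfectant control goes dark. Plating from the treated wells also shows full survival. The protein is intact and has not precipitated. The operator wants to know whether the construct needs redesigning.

Possible cause: The assay buffer may not allow this fusion to kill. The plates and the luminometer sampled the same wells, so their agreement shows only that cells survived in that liquid for that long. Some fusions that seem inert in Tris at pH 7.4 kill by several logs in HEPES at the same pH, or in slightly more alkaline Tris. Leaving out salt does not rule this out.

Remedy: Vary buffer, pH and time together before redesigning anything.

1. Lay out four blocks of wells containing 20 mM Tris or 20 mM HEPES, each at pH 7.4 or 8.0. Adjust the buffers at 37°C, because Tris prepared on the bench drops roughly 0.4 units on warming. With spare protein, include pH 6.0, pH 9.0 and water, remembering that buffering is weak at the extremes.
2. Add washed cells to about a million CFU/mL. Within each block, give half the wells enzyme and half an equal volume of its storage buffer. Carry in as little salt as possible.
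3. Hold the plate at 37°C. Withdraw, neutralize and plate samples at 0, 1, 3, 6 and 12 hours. Light output depends on metabolism, so let colony counts decide.
4. Compute log10(control CFU/treated CFU) within each block and time. Use the detection limit for empty plates, and ignore blocks whose controls die.
5. If killing appears, try 2.5 to 40 µM enzyme in the best condition that suits the planned use. An intermediate dose may work best.
6. Confirm in three independent cultures against a threshold chosen beforehand, such as one log.

Interpretation: This behavior is thinly documented and its mechanism is unknown, so only your own plate can identify the right buffer. A recovered construct is conditionally active and still needs testing under its conditions of use. If every block stays negative, record those conditions and move on to a redesign.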